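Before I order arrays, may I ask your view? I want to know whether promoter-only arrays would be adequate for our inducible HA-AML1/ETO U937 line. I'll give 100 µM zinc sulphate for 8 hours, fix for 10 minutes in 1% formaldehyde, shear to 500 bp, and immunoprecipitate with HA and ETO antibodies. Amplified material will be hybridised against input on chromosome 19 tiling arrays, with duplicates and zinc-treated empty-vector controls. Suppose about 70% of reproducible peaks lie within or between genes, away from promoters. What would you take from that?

The first thing I notice is chromosome 19, which is the most gene-dense human chromosome and so hardly typical of the genome. Could that mislead you? Its promoters are packed unusually closely, so a binding site there is more likely to fall near one by chance. That would tend to flatter promoter arrays. If 70% of peaks still lie elsewhere, the genome-wide share is unlikely to be much lower, and it may be higher.

As for the peaks themselves, 500 bp fragments give enough resolution to separate promoters from sites several kilobases away. Two antibodies, duplicates and zinc-treated empty-vector cells give you good grounds for believing the binding is real.

So I'd take the result at face value. Promoter-only arrays would capture roughly 30% of the sites on this chromosome and miss most AML1/ETO binding, including candidate intronic and distal enhancers. They would serve for a list of bound promoters, but for a general map of where the protein binds, I'd order tiling arrays that cover introns and intergenic DNA.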